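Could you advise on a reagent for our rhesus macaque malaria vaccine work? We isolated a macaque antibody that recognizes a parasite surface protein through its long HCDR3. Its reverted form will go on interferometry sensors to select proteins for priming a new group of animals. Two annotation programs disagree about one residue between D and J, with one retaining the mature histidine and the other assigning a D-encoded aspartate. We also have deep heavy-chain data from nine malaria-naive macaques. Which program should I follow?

Let the nine naive animals decide. Both programs are estimating what happened in one macaque, whereas your reagent must represent B cells in the next group. Their independently formed junctions may usually carry neither histidine nor aspartate.

1. Revert the clearly templated D and J residues using macaque genes.
2. Make a protein search pattern spanning the D motif to the anchored end of HCDR3. Keep the spacing, leave the contested site open to any residue, and accept either version of mutated D positions. Do not constrain the V-D junction.
3. Search loops of your antibody's length, adding neighboring lengths if necessary.
4. Count each clonotype once per animal and calculate every residue's share of the matches.
5. Build the reagent with the leader, even if you expect a poorer signal. Histidine could make an inadequate protein look useful.

Repeat the tally leaving out each animal in turn, and call a sparse, close or unstable result uncertain. This approach rests on very limited human antibody evidence, so check your selected proteins against several natural macaque junctions before immunizing.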